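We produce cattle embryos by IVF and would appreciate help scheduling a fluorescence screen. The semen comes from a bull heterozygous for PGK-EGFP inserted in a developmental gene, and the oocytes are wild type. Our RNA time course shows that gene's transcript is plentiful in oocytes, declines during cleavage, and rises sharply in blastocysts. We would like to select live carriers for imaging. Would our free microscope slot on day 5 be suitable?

I would provisionally book days 7 and 8, when you have blastocysts. Although PGK is called constitutive, its onset can depend on the gene it sits in. In mice, it can become visible around eight cells at Pou5f1 yet remain faint until the blastocyst at Sox2. That evidence covers only two mouse loci, so applying it to cattle is a prediction you must test.

Use the late rise in your time course as the expected onset. The early RNA is a maternal store and says nothing about when the bull's allele becomes active.

Calculate the green fraction as p = t × d, with transmission t = 0.5 and d the share of carriers you can detect. If the cassette follows its host, expect almost none green on day 5 and about half after onset. Discarding dark embryos early could lose nearly every carrier.

Image an initial batch individually each day beside noncarriers, then genotype them. Adopt the first stage that distinguishes carriers cleanly, and check that later batches run near half positive.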